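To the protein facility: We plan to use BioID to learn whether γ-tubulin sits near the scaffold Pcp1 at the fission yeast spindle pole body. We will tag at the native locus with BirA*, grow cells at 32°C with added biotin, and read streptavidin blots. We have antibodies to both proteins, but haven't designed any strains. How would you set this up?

Thanks for the details. You want to measure position, but your signal also requires the target to undergo a reaction. Whenever detection involves such an additional step, real positives that fail it get counted as negatives. Fly geneticists face this with fluorescent reporters of recombination placed inside native genes. These can stay dark in certain cells, possibly silenced with the surrounding gene, so darkness doesn't exclude recombination.

Your additional step is the attachment of biotin. With the ligase on Pcp1 alone, you might dismiss γ-tubulin merely because it labels badly.

That property can matter more than distance. In Dictyostelium, γ-tubulin fused to BirA* labels neighboring scaffolds strongly while remaining faint itself. Too few accessible lysines is an untested explanation, and for your yeast the behavior is only a suspicion.

To check it, make a γ-tubulin bait strain as well as the Pcp1 one, plus a ligase-only control. Confirm localization, and identify bands by aligning streptavidin and antibody strips from one blot. Strong, specific labeling either way supports proximity. If tagged γ-tubulin labels Pcp1 well and itself weakly, it is probably a poor substrate, and its absence from the Pcp1 strain's streptavidin blot shouldn't count against it.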